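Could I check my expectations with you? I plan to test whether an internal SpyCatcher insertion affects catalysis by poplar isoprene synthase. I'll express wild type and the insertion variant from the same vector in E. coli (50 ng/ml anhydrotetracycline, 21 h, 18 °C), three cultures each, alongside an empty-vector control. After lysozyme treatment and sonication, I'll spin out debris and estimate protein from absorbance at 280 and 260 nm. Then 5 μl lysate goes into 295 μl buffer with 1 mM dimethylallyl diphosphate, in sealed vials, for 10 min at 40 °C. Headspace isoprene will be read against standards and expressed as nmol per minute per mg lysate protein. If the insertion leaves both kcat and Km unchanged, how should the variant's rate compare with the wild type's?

I'll start with what the number contains. The rate per mg of lysate protein is the turnover per enzyme molecule multiplied by the amount of active synthase in that mg. Unchanged kcat and Km fix the first term, but absorbance at 280 and 260 nm cannot tell me the second.

Could I assume equal abundance from the shared vector and induction? Those should give similar transcription, and 18 °C helps folding. However, an internal domain interrupts the chain as it folds, which can increase aggregation or degradation even when the successfully folded molecules work normally. Aggregates then leave with the debris. A twofold or larger difference in soluble yield is quite plausible, and halving the yield would look exactly like halving kcat. The empty-vector control measures background and cannot correct this.

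So the rates need not match. Their ratio should follow the ratio of active synthase per mg of lysate, and I'd expect the variant to be lower, by an amount I can't predict. To judge catalysis, I'd normalise to full-length synthase in the same cleared lysates, using a quantitative immunoblot against a shared tag or epitope. Since soluble protein can still be misfolded, I'd follow up any remaining difference with substrate titrations of purified enzymes.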